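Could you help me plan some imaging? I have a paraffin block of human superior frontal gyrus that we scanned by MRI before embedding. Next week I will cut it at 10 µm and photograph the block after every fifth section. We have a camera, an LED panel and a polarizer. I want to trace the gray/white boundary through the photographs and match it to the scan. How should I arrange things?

Face-on photographs include tissue beneath the wax, so start with the panel and camera on opposite sides at Brewster's angle, about 57° from normal, passing s-polarized light. This isolates the surface but mostly shows knife marks. Leave the camera and polarizer alone, raise the panel a few degrees, and aim it at the block.

Compare several positions on one face, since the evidence is qualitative and no standard offset exists. Keep the best contrast without buried tissue appearing, even if stripes remain. Then identify gray and white matter anatomically, because their brightness can swap.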